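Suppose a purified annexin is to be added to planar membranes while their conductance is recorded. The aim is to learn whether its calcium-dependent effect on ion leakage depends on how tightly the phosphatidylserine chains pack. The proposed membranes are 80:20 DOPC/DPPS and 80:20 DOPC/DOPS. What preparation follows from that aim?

Current reflects the lipids that reach the aperture. Painting delivers dissolved lipids, and bench experience, without solubility measurements, shows that DPPS does not dissolve in decane. Substituting DOPS removes the variable: in cholesterol-free membranes, DPPS largely blocks synaptotagmin-1 penetration while DOPS permits it, so assume packing could matter for annexin too. DPPS therefore needs another route, which its control must share. Drying from water works for SNARE-containing bilayers and is the starting point here. Vacuum-dry each 30 mM aqueous suspension over its aperture for 60 minutes, rehydrate, unplug, reseal with plain decane, and add annexin.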